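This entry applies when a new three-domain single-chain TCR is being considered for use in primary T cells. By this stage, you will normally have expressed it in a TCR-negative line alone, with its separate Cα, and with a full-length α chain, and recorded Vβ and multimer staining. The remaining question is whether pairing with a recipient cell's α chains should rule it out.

A quick verdict would discard usable constructs, because almost any α gives rescue when unopposed.

1. Add nonparental, full-length β from another Vβ family, since β normally captures α. Reread the construct's Vβ.
2. Add Cα too, since it competes for the construct. Check that multimer binding survives.
3. Mutate CDR3α to abolish binding while preserving expression with Cα, so that binding restored by intact parental α demonstrates Vα replacement.
4. Consider rejection only when mispairing reproducibly survives both competitors, because recipient cells will contain both.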